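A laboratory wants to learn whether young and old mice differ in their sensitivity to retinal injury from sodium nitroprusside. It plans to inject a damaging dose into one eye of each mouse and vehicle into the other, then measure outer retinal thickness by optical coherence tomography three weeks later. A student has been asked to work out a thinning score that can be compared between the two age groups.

If both eyes start at thickness H and lose fractions t and c, the drug eye ends at H(1 − t) and its partner at H(1 − c). A score based on their ratio is therefore:

1 − (1 − t)/(1 − c) = (t − c)/(1 − c).

Any loss in the partner lowers this score. An age group that lost half its thickness on both sides would appear completely resistant. Nitroprusside can injure the partner eye in ground squirrels, although the evidence is slight and mice need their own check.

One ratio cannot determine two unknowns, so scan each eye before injection. Then 1 − final/baseline gives t and c separately.

Both still include changes from growth, aging and injection. Within each age group, randomize some mice to vehicle in both eyes, average their two losses, and call the group mean k. It follows that:

Drug effect = mean(t) − k.

Partner-eye injury = mean(c) − k.

Compare both quantities across ages, treating each mouse as one independent unit. Using c in place of k would subtract away any damage the eyes share.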